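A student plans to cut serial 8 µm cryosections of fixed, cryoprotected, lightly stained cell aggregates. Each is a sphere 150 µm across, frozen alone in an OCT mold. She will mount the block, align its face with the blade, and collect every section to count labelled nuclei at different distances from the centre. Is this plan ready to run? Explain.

A very small specimen is being oriented through its block, which leaves its own angle uncontrolled. This causes trouble when length greatly exceeds thickness, since a slight incline separates the ends in depth. A worm of this diameter and 5 mm long gives no full-length sections at 1.7°, and is better re-embedded on OCT previously cut flat on the chuck.

A sphere, however, has no long axis to tilt. Parallel cuts in any direction give the same series of circles, about 18 or 19 here.

The plan is ready. She should mount the molded block as usual, slow down as the stain comes into view, and keep the sections in order.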